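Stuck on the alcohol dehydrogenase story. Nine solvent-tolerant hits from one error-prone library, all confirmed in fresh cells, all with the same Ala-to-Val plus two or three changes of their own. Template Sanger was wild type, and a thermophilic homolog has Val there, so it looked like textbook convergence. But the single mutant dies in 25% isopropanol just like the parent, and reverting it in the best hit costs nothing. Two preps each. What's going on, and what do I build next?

The Ala-to-Val is most likely a passenger inherited from a common ancestor. Your constructs show it isn't sufficient, or necessary in the best hit, and the homolog could easily be a coincidence. An early PCR error or a template subpopulation below Sanger's roughly 15 to 20% detection limit could have seeded it.

The tolerance probably comes from each clone's own changes. However, nine out of nine requires either a library dominated by Val or something beneficial linked to it, such as a backbone mutation that raises expression.

1. Sequence about 20 unselected clones, and check the hits for shared silent changes. Abundant Val supports a skewed library, whereas rare Val points to a linked advantage or a benefit in the other hits.
2. Move the best hit's coding region into fresh vector, and put wild type into that hit's backbone. If tolerance follows the backbone, sequence the whole plasmid.
3. If it follows the gene, build that hit's two or three other changes singly on wild type, then in pairs if none works alone. Your revertant is the positive control.
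4. Repeat for the next two best hits and combine the winners, or shuffle all nine if the individual effects are small.

Score the fraction of activity remaining after isopropanol exposure, at matched enzyme concentrations, so that extra expression can't pass for tolerance.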